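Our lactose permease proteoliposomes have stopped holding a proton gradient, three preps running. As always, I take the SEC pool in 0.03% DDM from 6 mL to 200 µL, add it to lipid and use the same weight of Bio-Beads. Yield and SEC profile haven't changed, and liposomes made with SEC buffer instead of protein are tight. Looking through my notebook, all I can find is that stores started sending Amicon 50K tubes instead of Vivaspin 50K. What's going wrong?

Most likely the new tubes are retaining more DDM, and your usual Bio-Beads no longer remove it all. Amicons use regenerated cellulose, whereas Vivaspins are usually polyethersulfone (PES). Despite its roughly 70 kDa micelles, dilute DDM can pass almost freely through a 50K PES unit, but builds up in a 50K Amicon. Your 30-fold concentration could give up to 0.9% DDM, or 1.8 mg of free detergent, and even partial retention could leave ten times your old level. Residual detergent makes liposomes leak protons, and your buffer control misses this if it never goes through the concentrator.

Retention varies with conditions, so confirm it: concentrate 6 mL of SEC buffer to 200 µL in each type of tube and make protein-free liposomes from both retentates. Leakage with only the Amicon sample settles it.

For the next prep:

- Go back to the PES Vivaspin 50K if you can, but not the 30K, which also retains DDM. An Amicon 100K should pass more DDM than the Amicon 50K, but check the filtrate for permease.
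- Pool only the peak fractions and concentrate as little as possible.
- If you keep the Amicon 50K, allow about 20–30 mg of wet Bio-Beads per mg of total detergent, including protein-bound DDM and any used to destabilize the lipid. Add them in three or four portions, with one overnight at 4 °C, then pellet and resuspend the vesicles.

Another round of fresh beads may rescue your existing preps. If both controls are tight, protein-bound DDM may be tipping the balance, so try extra beads and a higher lipid-to-protein ratio, and check the concentrated protein for aggregation.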